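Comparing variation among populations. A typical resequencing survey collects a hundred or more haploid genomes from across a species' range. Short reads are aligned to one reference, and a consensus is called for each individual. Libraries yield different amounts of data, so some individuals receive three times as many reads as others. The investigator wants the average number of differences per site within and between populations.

Low depth makes genomes resemble the reference and each other. Demanding that sites be called in nearly everyone can conceal this effect, because it preferentially removes variable sites and leaves conserved sequence. The remedy is to choose genomes. Graph depth against distance to the reference and to a panel equally related to all populations, and admit genomes beyond the point where the curve flattens. Allow missing calls, averaging pairwise differences per jointly called site, invariant sites included. Reserve shallower genomes for diversity ratios against equally shallow genomes from one well-sampled population.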